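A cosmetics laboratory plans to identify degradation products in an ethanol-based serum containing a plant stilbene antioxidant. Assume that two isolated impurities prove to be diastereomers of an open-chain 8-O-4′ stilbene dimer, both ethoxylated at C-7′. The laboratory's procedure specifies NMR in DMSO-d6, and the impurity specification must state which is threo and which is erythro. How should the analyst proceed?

The detail to notice is DMSO-d6 combined with an open-chain stilbene dimer. For such dimers of resveratrol or pterostilbene, both configurations give an H-7′/H-8′ coupling of about 6–7 Hz in that solvent. The threo ethyl ether is higher by only about half a hertz, far from the clear difference that the usual neolignan rule assumes. ROE correlations can be identical as well.

Establish the parent stilbene first. If it is resveratrol or pterostilbene, follow the steps below. If it is another, anticipate the same difficulty and try a pair of known configuration before trusting either couplings or shifts.

1. Acquire carbon spectra of both impurities in DMSO-d6, matching the conditions and referencing exactly. Their shared ethoxy group makes them a valid pair. Do not substitute an alcohol or another ether for either one.
2. Assign C-7′ and C-8′ with HSQC and HMBC. The ethoxy methylene protons should correlate to C-7′ in HMBC, and that carbon lies downfield of C-8′ in ethyl ethers.
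3. Compare the two compounds directly. Look for about 1 ppm at C-8′, the more telling position, and about 0.5 ppm at C-7′. Avoid fixed acceptance values, since spectra can be offset by that much, and consult published shifts only for the same solvent.
4. Designate the impurity with both signals downfield as threo, in keeping with published assignments.
5. Repeat both proton spectra in acetone-d6 and measure the H-8′ doublets.

What goes into the specification depends on that last measurement. If the designated threo impurity has the larger splitting, enter both names and cite both kinds of evidence. If the splittings are equal, as they could be for ethers, retain the carbon-based names as tentative. If the order is reversed, recheck sample identity and referencing, and treat any remaining conflict as tentative too. In either of those cases, obtain an authentic standard or crystal structure before finalizing the specification.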